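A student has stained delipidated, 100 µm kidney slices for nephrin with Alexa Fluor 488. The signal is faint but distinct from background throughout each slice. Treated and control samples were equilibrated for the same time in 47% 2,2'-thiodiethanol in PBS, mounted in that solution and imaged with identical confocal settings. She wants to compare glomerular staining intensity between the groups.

Begin with how a pixel value arises. At depth z, the recorded intensity is approximately I = k × N × q × T(z) + B. Here k describes the instrument, N is the amount of dye, q is its brightness in the medium relative to buffer, T is the fraction surviving optical losses, and B is background.

Index matching raises T, but it can also lower q. That happens when xanthene dyes, including Alexa Fluor 488, sit in iohexol or related iodinated contrast agents. A faint label in iohexol-rich RIMS would therefore call for replacing much of the iohexol with other solutes.

These slices are in thiodiethanol and PBS, which contain no iodinated agent, and the signal already reaches the required depth. There is no reason to change the medium.

Because k and q are shared, and T is comparable at matched depths, the ratio reduces to N(treated)/N(control) = (I − B)(treated)/(I − B)(control). She should proceed as usual by outlining glomeruli at matched depths, subtracting local background, averaging within each animal and comparing the groups.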